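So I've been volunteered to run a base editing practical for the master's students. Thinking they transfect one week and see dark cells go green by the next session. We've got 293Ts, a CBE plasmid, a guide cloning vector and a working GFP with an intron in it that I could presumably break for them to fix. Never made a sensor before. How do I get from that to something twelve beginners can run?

I'd change the intron's donor from GT to AC, keeping consensus flanks (G as the last exon base, AAGT at intron positions 3 to 6). With those flanks, a single change such as GC usually leaves plenty of transfected cells green, so you need two hits to start dark. C-to-T editing then gives AT, which splices well enough to turn the cells green. Allow about a month to build and rehearse it, and give the students finished plasmids.

Check the design on paper first. Retaining the intron must disrupt GFP, and you need a PAM (NGG for standard Cas9) that puts the target C at about positions 4 to 8 of the protospacer, counting from the end farthest from the PAM. You can often engineer one into the intron. Introns may differ in what they tolerate, so also make two or three GC versions with one flank weakened, preserving the protein. Make their edited counterparts too (AT for AC, GT for GC), to confirm that repair would give bright cells. For the GC versions, check your deaminase, because rat APOBEC1 edits poorly after G, whereas evoAPOBEC1 or evoFERNY copes well.

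Test each with targeting and non-targeting guides, and keep the pair with the clearest difference by eye. If all are leaky or too dim, change GFP's start codon to ACG and repair that instead, provided there is a suitable PAM and no nearby in-frame start.

For the class, give six pairs four wells each: sensor with editor and targeting guide, the same with a non-targeting guide, intact GFP, and untransfected cells. Seed 24-well plates the day before at about 100,000 cells per well. Start with 500 ng DNA per well (300 editor, 100 guide, 100 sensor) and 1.5 µl of a reagent such as Lipofectamine 2000. Premix the DNA, ideally with a little mCherry plasmid so they can tell failed transfection from failed editing.

The signal is best at 48 to 72 hours, and after a week the cells will be overgrown. If sessions are weekly, fix them on day three in 4% formaldehyde for 15 minutes and refrigerate in PBS in the dark. Coat the wells with poly-D-lysine, since beginners wash 293Ts off easily, and keep a spare plate of your own.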